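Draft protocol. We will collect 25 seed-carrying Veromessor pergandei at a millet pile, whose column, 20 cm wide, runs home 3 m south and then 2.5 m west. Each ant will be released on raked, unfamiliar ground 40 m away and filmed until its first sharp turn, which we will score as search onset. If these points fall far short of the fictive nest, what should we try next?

Comments. Lost motivation is the obvious worry, but taking only seed carriers already selects ants that are bound for home.

Look instead at the stopping rule, which treats a change of direction as the end of a journey that itself contains a change of direction. An animal repeating a route in stages has to turn between them. A rule that stops at any sharp turn can't distinguish moving on from giving up, and it discards the path that could.

Here the stages are the southward and westward legs. An ant that swings west would be scored as searching a whole segment too soon, and you would report poor homing in an animal that was still retracing its route.

In this species, the first turn can be a switch to the next leg, even without pheromone or familiar views. It is probably triggered by path integration, the ant's running estimate of its position. It can come after only 40–80% of the distance to the bend, here 1.2–2.4 m, so judge retracing by bearing. Revise as follows.

1. Film each ant for five minutes.
2. Split paths at turns over 60° sustained for at least 20 cm, and measure each segment's heading from its own start.
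3. Apply a Rayleigh test across ants to each successive segment.
4. Where headings cluster, compare the mean's 95% confidence interval with the bearings of both legs (about ±2° each), the fictive bend and nest, and the release point. A westward second segment supports retracing.
5. Provisionally place search onset where headings become scattered.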